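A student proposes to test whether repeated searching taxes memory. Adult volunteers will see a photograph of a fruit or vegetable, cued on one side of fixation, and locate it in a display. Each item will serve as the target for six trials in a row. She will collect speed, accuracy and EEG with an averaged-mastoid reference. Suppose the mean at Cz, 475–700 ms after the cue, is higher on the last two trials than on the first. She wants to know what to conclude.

**Question 1. Does the higher voltage show that memory load has grown?**

No. When adults look for the same photographed object on successive trials, this voltage is generally negative and gets less negative with repetition. Yet they respond faster, make fewer mistakes and show less contralateral delay activity (CDA), which indexes visual working memory storage. The habit of calling this window the late positive component (LPC), and reading higher values as more load or effort, is unsafe here. Because sources add together at the scalp, losing negativity can give the same change as gaining positivity.

**Question 2. How should she measure the waveform?**

She should subtract the mean of the 200 ms preceding the cue and form averages for presentations 1, 2, 3–4 and 5–6. Before naming any component, she should check polarity at Fz, Cz and Pz and view scalp maps for each stimulus type, asking whether they resemble an ordinary LPC. She then takes three means: the N2 at Cz over 200–250 ms, the N400 over 350–450 ms, and the late voltage at Cz over 475–700 ms. Keeping them apart matters because the N400 also changes with repetition, being most negative the first time a photograph appears.

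**Question 3. What evidence answers her question, and must she first explain the rise?**

The deciding evidence is response time, accuracy and CDA in those four bins. She obtains CDA by subtracting ipsilateral from contralateral voltage at PO7/8 and P7/8 and averaging over 300–1000 ms.

She does not need to explain the rise. It might reflect a diminishing negative slow wave, or a recognition positivity or prolonged N400 effect on top of a constant negativity, and this analysis holds under each account. She should expect improved performance with declining CDA, and then report a late voltage rise alongside strong evidence that load does not grow across the six searches.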